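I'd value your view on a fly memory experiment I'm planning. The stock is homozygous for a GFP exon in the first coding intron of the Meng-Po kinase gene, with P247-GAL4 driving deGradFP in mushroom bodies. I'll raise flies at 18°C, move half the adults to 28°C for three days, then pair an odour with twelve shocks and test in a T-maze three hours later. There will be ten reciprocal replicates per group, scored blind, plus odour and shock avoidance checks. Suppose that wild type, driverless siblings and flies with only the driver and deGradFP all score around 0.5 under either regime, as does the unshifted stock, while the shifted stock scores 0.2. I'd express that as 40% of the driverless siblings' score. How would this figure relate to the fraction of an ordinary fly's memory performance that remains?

Let me start with the denominator, since your figure only carries over if the driverless siblings behave like ordinary flies. They are homozygous for the GFP exon too, so all their kinase carries the insertion. If that damaged the protein enough to weaken memory, you would be dividing by an already reduced score, and 40% would overstate what remains.

For that to be true, though, the siblings would have to score below wild type, and both are at 0.5 under either regime. The unshifted stock also scores 0.5. So the tagged kinase supports normal performance in this task, and there is no hidden reduction to correct for. Warming leaves the controls unchanged, and flies with only the driver and deGradFP are normal too. The drop appears only when the tagged kinase, the degradation machinery and the temperature shift come together.

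That makes the arithmetic the same whichever reference you choose: 0.2 divided by 0.5 is 0.4. In the maze, it corresponds to about 60% of flies choosing correctly instead of 75%, against 50% by chance. Your ten replicates per group will give you an interval around that ratio.

With the odour and shock avoidance checks normal, you can take the figure at face value. The shifted flies retain about 40% of an ordinary fly's three-hour memory performance, a loss of about 60%.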